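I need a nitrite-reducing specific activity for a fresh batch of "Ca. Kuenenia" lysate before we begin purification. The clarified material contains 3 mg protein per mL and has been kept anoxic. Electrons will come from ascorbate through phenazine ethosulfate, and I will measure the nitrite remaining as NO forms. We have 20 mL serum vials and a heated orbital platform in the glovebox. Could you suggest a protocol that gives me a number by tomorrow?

A quick run with the platform turning could give you a rate that is both low and noisy. Shaking has been observed to decrease activity in these extracts, and half an hour consumes less than a tenth of the nitrite. Set aside three hours and use the heater with the motor off.

Do use the large vials. Headspace helps, probably by taking up inhibitory NO, and a layer about a millimeter deep should release that gas within minutes unaided.

1. Prepare an anoxic mixture with final concentrations of 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acidic buffer or ascorbate beyond 2 mM risks inflating the rate chemically.
2. Include 3 µL of lysate in each 0.3 mL reaction, for 30 µg/mL protein. Set up three controls, lacking lysate, ascorbate or mediator. All should show almost no consumption.
3. Add nitrite to 0.5 mM, seal, and leave the vials motionless in the dark at 30 °C.
4. Measure replicates at 0, 45, 90, 135 and 180 minutes. Expect to lose roughly 75 µM per hour. Use less lysate if the decline curves, or allow longer if it is too small.
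5. Subtract the lysate-free rate, convert to µM/s and divide by 0.030 mg/mL. This gives nkat/mg, for which about 0.7 is a reasonable reference.
6. Before attributing the loss to NO formation, repeat with ¹⁵N-nitrite under helium and analyze by GC-MS. Moles consumed should equal NO + 2 × N₂O + 2 × N₂, counting dissolved gas through Henry's law. Hardly any ammonium should form.

The shaking effect rests on little evidence and has no established explanation. You can check it with otherwise identical moving and stationary replicates, each with lysate-free blanks. Keep the motor off unless that check shows a benefit.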